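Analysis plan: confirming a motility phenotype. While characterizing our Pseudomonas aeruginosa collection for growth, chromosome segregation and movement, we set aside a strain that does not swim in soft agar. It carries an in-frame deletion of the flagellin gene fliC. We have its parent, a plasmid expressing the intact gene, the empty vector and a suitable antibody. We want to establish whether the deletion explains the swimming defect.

The deleted gene encodes flagellin, a structural protein routinely restored by an added copy. Repair of the native locus would take priority for a parB mutant, where segregation and motility can stay defective despite normal-looking protein levels, probably because partitioning needs finely balanced ParA and ParB. This deletion leaves that system untouched, so we will use ordinary plasmid complementation. We will confirm expression and compare swim diameters on the same plates, including parent and mutant with empty vector. Restored swimming will be taken as evidence that losing fliC caused the defect.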